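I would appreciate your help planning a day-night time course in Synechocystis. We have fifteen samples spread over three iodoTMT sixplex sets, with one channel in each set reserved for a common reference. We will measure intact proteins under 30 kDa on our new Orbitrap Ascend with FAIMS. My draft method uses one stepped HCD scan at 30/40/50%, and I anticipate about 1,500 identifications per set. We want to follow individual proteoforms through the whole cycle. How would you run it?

Reporter release from an intact proteoform takes considerably more energy than good sequencing does, and a newer instrument is unlikely to close that gap. Your draft could leave just a quarter or so of cysteine-containing identifications with six channels, while still producing convincing ratios for those few. Your design magnifies the loss, since a full time course requires success in all three sets.

First, and above all, give each precursor a 25% CID scan for identification and its own 80% HCD scan for reporters. Both values are normalized energies. You will identify approximately 30% fewer proteoforms and quantify up to about twice as many.

Second, set expectations by multiplying identifications by the cysteine-containing fraction and by reporter completeness. With a typical bacterial fraction of 0.4, your draft predicts 1,500 × 0.4 × 0.25 = 150 per set. Paired scans predict 1,050 × 0.4 × 0.6, or about 250. The overlap across sets will be smaller.

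Third, begin with 2 m/z isolation. Going tighter sacrifices signal without reliably improving ratios, and going wider admits more interference. Step the FAIMS compensation voltages as well, which can increase quantifications severalfold and lessen compression. More negative values select for smaller proteoforms.

Fourth, have FLASHDeconv merge reporter signals from every scan, identified or not, with the same deconvolved precursor mass within 10 ppm and 30 seconds. Discard entries lacking a cysteine or any channel, then divide by each set's reference. Reporters on cysteine-free entries point to co-isolation.

Fifth, fractionate each set after pooling only if you need the depth, because twice the coverage costs many times the run time.

I cannot vouch for these exact energies on your model, as few schemes have been compared. Pilot one set and put its observed completeness into the calculation. Also assess compression by adding a proteome labeled at known ratios to a different, evenly labeled proteome.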